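Identical conditions favour whichever competitor is most at home in them. Consider soil bacteria screened for the compounds they release to capture iron. Feed them all succinate and some prolific strains barely register, although they excel on glucose. The person who picked the medium has unknowingly helped to pick the winner.

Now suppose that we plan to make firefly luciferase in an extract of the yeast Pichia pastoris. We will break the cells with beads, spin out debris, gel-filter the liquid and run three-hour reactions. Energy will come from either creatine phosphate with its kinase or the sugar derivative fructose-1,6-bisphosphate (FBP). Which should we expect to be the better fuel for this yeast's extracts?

Once more, a single recipe must serve competitors with different needs, so the answer may belong to the recipe. Filtered extract is our succinate medium, and FBP our glucose-loving strain. It supplies energy through the extract's own sugar-processing enzymes, which probably lose small helper molecules during filtration. Creatine phosphate bypasses that pathway. Expect it to win, and FBP to look misleadingly weak.

Leave the extract unfiltered and undialysed, however, and FBP can give about twice as much protein as its rival. No analogy predicts that figure, which comes from limited experience with Pichia. Returning the obvious helpers, NAD and phosphate, seems insufficient, and extra NAD can even hinder unfiltered extract. Before dismissing FBP, then, save some extract straight from the centrifuge. Test both fuels in both preparations with the same reporter, starting at 20 mM fuel and 35% extract.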